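A microbiologist might assume that more unlabelled metal will chase a radioactive tracer out of bacteria faster. Near growth-inhibiting doses, however, the tracer can leave more slowly, possibly because the overload impairs the cells or dilutes the label inside them.

Neuroscientists counting connections in rat brain slices face something similar. Their recording pipettes can find far fewer links than optical methods do, possibly because leaking pipette solution quietens synapses. In both cases, measuring seems to alter the thing measured.

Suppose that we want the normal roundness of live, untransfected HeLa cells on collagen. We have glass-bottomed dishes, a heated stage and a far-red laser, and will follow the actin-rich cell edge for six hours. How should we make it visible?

Any actin stain must touch the scaffold that sets cell shape, and a probe on working machinery can shift even the control values. The stain corresponds to the added metal or pipette solution, and shape to export or transmission. A stain that provokes blebs, or membrane bulges, should make cells score as less round.

The familiar choice, SiR-actin, can cause blebs and actin aggregates in HeLa at just 100 nM for six hours, probably because it stabilises filaments. With the labelling aid verapamil, blebs can appear within an hour. Choose the weaker-binding SiR-XActin, which labels evenly without these artefacts. Add 0.5–1 µM about two hours ahead, omit verapamil, and image without washing.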